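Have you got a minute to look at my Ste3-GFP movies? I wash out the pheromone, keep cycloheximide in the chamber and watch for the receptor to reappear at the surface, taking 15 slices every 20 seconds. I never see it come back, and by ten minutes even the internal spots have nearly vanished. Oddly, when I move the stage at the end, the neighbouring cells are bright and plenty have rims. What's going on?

You're almost certainly bleaching the field, and possibly stalling traffic through photodamage too. Fifteen slices every 20 seconds is 450 exposures in ten minutes, and cycloheximide prevents replacement of the lost GFP. The neighbours had the same treatment without the light, so their rims suggest recycling is working.

To confirm, run your current movie on one field and image a distant field only at the start and end. If total fluorescence collapses only in the movie, it's the light.

For the next run:

- Take one to three central slices at 0, 5, 10, 20, 30 and 45 minutes, since rims show best at the equator.
- Lower the excitation, bin 2 × 2, focus in transmitted light and check that the illumination is off between frames.
- Aim for less than about 10% signal loss when you run the same number of exposures rapidly on spare cells.
- If that is still too dim, use a fresh field for each time point and measure rim to total fluorescence in 50 to 100 cells.

Also image several fields immediately after washout, to show that the rims really had cleared, and keep one chamber in pheromone as a control. Don't try to rescue the existing movies with bleach correction, because it can't recover signal that has fallen into the noise.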